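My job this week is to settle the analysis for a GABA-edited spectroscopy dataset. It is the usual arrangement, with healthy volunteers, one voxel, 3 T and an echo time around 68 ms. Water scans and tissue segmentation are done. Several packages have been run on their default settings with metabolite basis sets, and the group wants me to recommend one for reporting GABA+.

Sorting by fit error is tempting, but these bases omit macromolecules, so a spotless residual needs explaining. GABA may have smeared over them and the unrelated feature at 3.2 ppm, making it a poorer measure of who has more. I would rather have a narrow component, a level baseline and obvious unfitted peaks. So I'll view each package's mean components first, then rank-correlate its water-scaled estimates, without tissue correction, against grey matter fraction. A markedly weaker positive relationship counts against a package. That is only a proxy, and if our sample is small, I'll trust the component plots.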